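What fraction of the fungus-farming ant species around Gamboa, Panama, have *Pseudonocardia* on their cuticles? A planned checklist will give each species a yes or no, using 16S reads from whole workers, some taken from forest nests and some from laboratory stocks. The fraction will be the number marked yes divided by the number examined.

A positive read can arise from natural cuticular growth, from the gut, or from growth peculiar to captivity. Only the first belongs in the numerator.

Local lower attines consistently harbor gut *Pseudonocardia*, so grinding them inflates the count. Dissection removes that route. Captive-only plate *Pseudonocardia* has been seen in *Mycetomoellerius zeteki*, albeit in a mere handful of workers. Field collection removes that route.

Therefore, sequence uncultured plates and guts separately from wild foragers and newly emerged workers, with blanks. Divide the species with positive field plates by the species sampled this way.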